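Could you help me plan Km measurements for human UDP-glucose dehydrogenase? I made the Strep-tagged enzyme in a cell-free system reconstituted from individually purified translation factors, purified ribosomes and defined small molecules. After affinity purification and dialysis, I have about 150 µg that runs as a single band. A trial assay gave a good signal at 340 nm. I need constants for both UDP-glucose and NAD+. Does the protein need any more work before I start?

You can use the protein as it is.

This enzyme needs extra treatment when it is made inside E. coli. There it picks up UDP-4-keto-xylose, a host metabolite that stays bound through ordinary purification, causes a lag and inflates apparent Km values. Such preparations need an on-column wash with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. Your protein, however, was made from purified components, without cells or crude extract. That mixture supplies neither the metabolite nor the pathway that makes it, so a borate wash would only risk your small stock.

Proceed with standard kinetics.

1. Measure the protein concentration, and prepare fresh substrate stocks in assay buffer at pH 7.5.
2. Equilibrate the solutions at 25 °C. Start with about 100 nM enzyme, using small volumes to conserve it, and confirm that halving the enzyme halves the rate.
3. Hold NAD+ at 5 mM and vary UDP-glucose over about eight concentrations, from a few micromolar to 400 µM.
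4. Hold UDP-glucose at 400 µM and vary NAD+ from about 10 µM to 5 mM.
5. Follow 340 nm, with replicates and a blank lacking UDP-glucose. Take the linear steady-state slope before 10% of the limiting substrate has been consumed. If the signal is too small at the lowest concentrations, follow NADH fluorescence against a standard curve.
6. Convert absorbance slopes using 6,220 M⁻¹ cm⁻¹ and your actual path length. Divide by two to obtain UDP-glucose turnover, since each molecule yields two NADH.
7. Fit v = Vmax[S]^h/(K^h + [S]^h), where K is the half-saturating concentration and h is the Hill coefficient. Mild negative cooperativity for NAD+, with h around 0.8, is normal for the uninhibited enzyme.

Report the fitted constants with their uncertainties, along with the temperature, pH and concentration of the fixed substrate.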